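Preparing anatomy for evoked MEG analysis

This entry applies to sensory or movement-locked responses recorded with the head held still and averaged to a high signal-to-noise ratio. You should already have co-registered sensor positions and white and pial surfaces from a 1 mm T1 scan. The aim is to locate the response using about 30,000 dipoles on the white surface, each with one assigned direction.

1. Keep the same vertices when decimating both surfaces, because separate decimation destroys their pairing.
2. Subtract each white position from its pial partner and scale to unit length. These link vectors depart from white normals by about 25°, exceeding the roughly 15° MEG can distinguish.
3. Skip full-resolution and patch-averaged normals. They shift directions only about 10°, so expect no better fit.
4. Recompute lead fields using the link vectors, then invert. Because supporting evidence is limited, check that free energy exceeds the decimated-normal model's by more than 3.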